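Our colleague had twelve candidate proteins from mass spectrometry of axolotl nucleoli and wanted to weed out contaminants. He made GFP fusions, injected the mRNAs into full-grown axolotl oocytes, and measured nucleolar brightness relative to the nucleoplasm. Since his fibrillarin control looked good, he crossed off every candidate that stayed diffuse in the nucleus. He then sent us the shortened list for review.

Discarding diffuse fusions is customary, but here it risks discarding real residents. An oocyte's nucleoli predate the injection, and tagged protein may be shut out, probably by slowly exchanging molecules already in its binding sites. A working control does not exclude this: in Xenopus oocytes, Gar1 accumulates while its partner dyskerin does not, although dyskerin does in embryos. He should mark the rejected candidates as unresolved, inject the same mRNAs into fertilized eggs, and image once nucleoli have formed, starting with stable core subunits. That pilot must establish whether axolotl behaves likewise.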